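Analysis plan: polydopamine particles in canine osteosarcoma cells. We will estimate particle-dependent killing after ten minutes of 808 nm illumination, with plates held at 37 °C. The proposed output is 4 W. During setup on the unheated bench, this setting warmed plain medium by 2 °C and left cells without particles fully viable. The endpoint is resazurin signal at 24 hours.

The 4 W setting was cleared only at room temperature. At 37 °C, tolerated power can be three- to fivefold lower, so we expect the laser alone to cause substantial loss. A thermal dose calculated for 39 °C cannot clear it, because cells may run hotter than the medium. Evidence for the size of this drop is limited, so we will first expose particle-free cells at 37 °C to 0, 0.4, 0.8, 1.2, 1.6 and 2 W. We will adopt a power below the first decline, requiring 90% of matched unirradiated viability across three experiments.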